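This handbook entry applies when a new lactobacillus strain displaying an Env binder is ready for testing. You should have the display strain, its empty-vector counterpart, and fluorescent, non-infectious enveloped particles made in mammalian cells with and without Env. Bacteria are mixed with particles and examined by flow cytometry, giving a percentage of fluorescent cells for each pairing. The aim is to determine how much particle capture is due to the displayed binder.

These percentages arise whenever particles remain on a bacterium, whether the binder holds Env or something else holds the particle. Producer-cell glycoproteins probably provide a second attachment through bacterial lectins. Env-deleted particles can adhere more than Env-bearing ones, so simply subtracting their signal makes a binder look worse than it is.

1. **Add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to PBS with 2% BSA for samples and controls.** This step matters most, because the sugar competes at sites that albumin leaves free. It can reduce Env-deleted binding severalfold while sparing capture. Omit it for mannose-recognizing binders or when natural adhesion should count.
2. **Equalize the stocks by p24.** Unequal particle inputs would distort the comparison.
3. **Set up all four pairings with 3 × 10⁷ washed cells each, initially with and without sugar.** Support for this blocker is limited, so each new strain needs its own check.
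4. **Test 2.5–20 µL of concentrated stock, holding total volume constant.** The best dose separates capture most clearly from both backgrounds.
5. **Hold the tubes at 4°C for 4–5 hours.** This permits binding, although other conditions might work better.
6. **Wash, fix with 4% formaldehyde, and count fluorescent bacteria.** Washing removes free particles. Two 1 mL washes with cold binding buffer are suggested but untested.
7. **Confirm that blocking worked.** Env-deleted signal should be low and alike on both strains, with little change in Env-bearing signal on display cells. Persistent background calls for a sugar titration or another competitor, since lectins vary between strains.
8. **Record all four values, and subtract empty-vector from display signal for Env-bearing particles.** Sugar does not eliminate empty-vector binding and may slightly increase it.
9. **Stain a separate aliquot for the display tag.** Sometimes only about a third of cells display a plasmid-encoded binder, so even good capture may label a minority.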